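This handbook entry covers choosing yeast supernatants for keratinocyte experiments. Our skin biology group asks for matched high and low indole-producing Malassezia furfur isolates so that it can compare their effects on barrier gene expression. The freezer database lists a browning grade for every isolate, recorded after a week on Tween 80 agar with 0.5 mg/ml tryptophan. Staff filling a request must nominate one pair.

1. Regrade the isolates on peptone-free mDixon. The database medium can hide capable producers at this dose, since carbon, inorganic sulfur and strain matter alongside nitrogen. A false low would spoil the keratinocyte comparison.
2. Use 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. Photograph on days 4 and 8, and grade unsaturated colour against tryptophan-free and uninoculated plates to allow for background.
3. Give pale isolates about ten days on glucose, salts and lipid medium containing sulfate, without peptone or ammonium. This exposes slow or medium-dependent producers.
4. Follow candidates in broth for a week. Divide blank-corrected supernatant OD400 by culture OD600, because sparse growth also gives little colour.
5. Test cultures with and without tryptophan in an aryl hydrocarbon receptor reporter, since pale supernatants may remain active.
6. Release a low partner only if it grows comparably, stays pale on both bases and shows little activity. Evidence for the media is limited, so attach these checks, and note that they may not predict production on skin.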